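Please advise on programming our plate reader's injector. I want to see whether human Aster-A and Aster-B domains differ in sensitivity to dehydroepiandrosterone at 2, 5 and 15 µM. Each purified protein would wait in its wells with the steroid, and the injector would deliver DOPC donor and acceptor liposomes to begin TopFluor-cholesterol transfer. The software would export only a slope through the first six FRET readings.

Have the injector deliver protein instead, two minutes after steroid and liposomes meet in the wells. Both domains lag when premixed with dehydroepiandrosterone, increasingly with dose, before transfer takes off. Six early readings would make both look more inhibited than they remain. The new order largely removes this lag, and inhibition will still be partial.

Export at least ten minutes of readings and review every curve. For those that fall without delay, take initial slopes, deduct the corresponding protein-free slopes, and calculate 1 − v(steroid)/v(vehicle). Compare the two domains on those values, dose by dose.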